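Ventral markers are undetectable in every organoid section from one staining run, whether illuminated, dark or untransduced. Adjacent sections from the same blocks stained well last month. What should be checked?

Suspect a shared reagent or step in that run, since even the untransduced sections failed. Check the secondary antibody first (right host species, right fluorophore, actually added), then primary dilutions and storage, then antigen retrieval and permeabilization, which nuclear markers depend on.

Before restaining, image one of last month's slides with the same settings. If that is blank too, check the lasers and filters. If other antibodies worked in the failed run, focus on whatever was unique to the ventral markers.

Then stain a few spare sections with fresh buffers, comparing old and fresh antibody aliquots and including SOX2 as a positive control. Add a freshly cut section, because stored slides can lose antigenicity. If a secondary was omitted or mismatched, you can usually soak off the coverslips and restain.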